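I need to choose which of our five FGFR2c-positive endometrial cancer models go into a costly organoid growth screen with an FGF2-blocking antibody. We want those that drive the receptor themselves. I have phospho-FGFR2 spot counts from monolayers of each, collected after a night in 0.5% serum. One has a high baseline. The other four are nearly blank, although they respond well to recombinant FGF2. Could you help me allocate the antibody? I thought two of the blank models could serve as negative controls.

Most people would rank the models by baseline and spend the antibody on the top one. However, a night in low serum can shut down FGF2 production while leaving the response to recombinant ligand intact. Your proposed negative controls could have active loops during normal growth. The evidence is slim and differs between labs, and certain FGF loops withstand starvation, so test each model before allocating anything.

1. Repeat the measurement after 16 hours in fresh 10% serum, with matched wells in 0.5%.
2. In both media, finish with 30 minutes of vehicle, 10 ng/mL FGF2, 300 nM infigratinib, or both agents, keeping heparan sulfate at 5 µg/mL.
3. Stain unstimulated cells from each medium for FGF2.
4. Shortlist models with cellular FGF2 and inhibitor-sensitive basal spots per nucleus in full serum.
5. Confirm with anti-FGF2 against matched IgG and with FGF2 knockdown, because serum itself might activate the receptor.

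Give the antibody to the confirmed models, and draw negative controls from those that remain quiet in full serum too.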